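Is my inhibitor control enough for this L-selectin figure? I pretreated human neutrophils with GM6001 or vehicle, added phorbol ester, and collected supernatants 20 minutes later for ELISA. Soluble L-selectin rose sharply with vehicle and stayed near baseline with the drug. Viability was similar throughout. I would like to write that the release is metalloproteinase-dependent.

Yes, that reading is sound. GM6001 can mislead when a receptor builds up over days in unstimulated cultures, where a weak drug effect may conceal dependence on ADAM17. You measured a 20-minute, phorbol-triggered burst, for which the inhibitor is well suited, and it blocked the response. Subtract the matching unstimulated baseline from each condition, calculate inhibition as 1 − (drug response ÷ vehicle response), and report it with its uncertainty across donors. Keep the word "metalloproteinase", since the compound inhibits several enzymes. That claim needs no knockdown.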